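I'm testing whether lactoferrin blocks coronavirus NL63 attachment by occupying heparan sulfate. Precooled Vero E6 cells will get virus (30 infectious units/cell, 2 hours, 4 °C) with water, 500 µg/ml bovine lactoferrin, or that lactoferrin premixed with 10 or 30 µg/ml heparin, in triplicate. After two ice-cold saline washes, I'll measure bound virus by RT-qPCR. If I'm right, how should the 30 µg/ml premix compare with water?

Heparin mimics heparan sulfate, so any left free could itself bind NL63 and mask a rescue. Here, though, you have roughly 6 µM lactoferrin against 2 µM heparin, assuming 15 kDa chains. Each chain can bind a few lactoferrins, so premixing should tie up most of the heparin while neutralising much of the protein. That leaves little to act as a viral decoy.

If you are right, the 30 µg/ml premix should therefore restore bound viral RNA to near the water level, well above lactoferrin alone, with less rescue at 10 µg/ml. Recovery may fall somewhat short of complete if some lactoferrin remains unbound.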